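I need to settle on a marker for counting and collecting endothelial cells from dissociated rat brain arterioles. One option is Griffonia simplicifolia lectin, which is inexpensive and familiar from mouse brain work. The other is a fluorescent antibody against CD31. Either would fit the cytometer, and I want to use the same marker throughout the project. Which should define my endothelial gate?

The gate has to contain the right cells, and that favours CD31. Once rat brain arterioles have been through Liberase TM and trypsin and are stained in an EDTA buffer, the lectin labels smooth muscle and passes over the endothelium. Anti-CD31 still finds the endothelial cells. With lectin alone, I could get a convincing population of around half the live cells and spend the whole project studying the wrong ones.

Since results differ from lab to lab, I should look at both markers together in my first digest.

I'll start with 5 µL of lectin-FITC (Sigma L2895) in 500 µL of PBS, 0.5% BSA and 2 mM EDTA, for 15 minutes at 4 °C. After a wash, the same cells get anti-CD31-PE at 10% v/v in 200 µL for another 15 minutes at 4 °C, and a second wash. I also need single-stain tubes, a viability dye and anti-CD11b in a spare colour. I'll select live singlets, drop the CD11b-positive microglia and macrophages, and display FITC against PE.

How will I read the plot? Two populations that don't overlap would make the lectin-positive cells probable smooth muscle. They would go in my records as presumptive until smooth muscle actin staining, or qRT-PCR for Acta2 and Myh11 after sorting, backed that up.

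Plenty of double-positive cells would mean that the lectin binds endothelium in my hands, so I couldn't use it alone to pick out smooth muscle. If it labelled the CD31-positive cells and nothing else, it would be a legitimate endothelial marker under those conditions. A blank FITC channel would send me to a positive control for the reagent and buffer before I concluded anything.

I would have to run this again for any new enzyme mix, buffer or lectin product. I'm ordering the antibody and defining endothelium as live, single, CD31-positive, CD11b-negative cells.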